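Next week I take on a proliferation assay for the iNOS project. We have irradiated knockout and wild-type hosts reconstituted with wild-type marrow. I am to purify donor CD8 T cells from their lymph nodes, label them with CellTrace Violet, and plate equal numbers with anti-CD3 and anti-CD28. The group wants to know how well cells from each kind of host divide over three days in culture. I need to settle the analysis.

The number of T cells in a draining node depends on how many were recruited and on how much they divided. This causes trouble in irradiated iNOS-deficient mice given wild-type marrow. After viral infection their nodes fail to trap lymphocytes, and on day 4 they hold far fewer specific CD8 cells than control chimeras, whereas intact knockouts hold about twice the wild-type number. If I were interpreting those counts, I would measure each group's swelling against its own uninfected controls and see whether the effect ran the same way as in intact knockouts.

Here I decide how many cells enter each well, and no more can arrive. A well has no recruitment step, and the dye roughly halves with each division. I can read its dilution as proliferation, so the ordinary procedure will do.

1. I'll purify donor CD8 cells from each mouse separately, handling both groups alike and checking purity and viability.
2. I'll label all samples under the same conditions and confirm that each starts as one narrow, bright peak.
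3. I'll count live cells after labelling and plate equal numbers in replicate wells with identical stimulation.
4. I'll keep labelled, unstimulated wells to locate the undivided peak, and unlabelled cells to show background fluorescence.
5. After three days I'll harvest everything together, gate on live, single, donor CD8 cells, and assign the generation peaks.
6. I'll divide the events in generation i by 2 to the power i to obtain precursor equivalents, counting undivided cells as generation zero. The fraction that divided is the sum for generations one and above, divided by the sum for all generations.
7. I'll average replicate wells and compare groups with the mouse as the unit.

That answers what the group asked. I'll book the cytometer and report any difference in dye dilution as a difference in proliferation in culture.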